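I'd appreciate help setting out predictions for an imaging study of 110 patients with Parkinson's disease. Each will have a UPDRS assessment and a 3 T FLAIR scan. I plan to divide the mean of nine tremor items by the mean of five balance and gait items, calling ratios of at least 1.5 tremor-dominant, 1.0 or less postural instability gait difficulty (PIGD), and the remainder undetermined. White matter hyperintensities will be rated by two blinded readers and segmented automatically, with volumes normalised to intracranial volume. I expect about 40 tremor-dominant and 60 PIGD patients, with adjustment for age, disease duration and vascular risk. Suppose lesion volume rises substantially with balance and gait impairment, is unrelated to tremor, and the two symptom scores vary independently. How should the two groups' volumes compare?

Lesion burden reaches the group comparison through the gait score, which is the ratio's denominator. Because tremor varies independently, low ratios preferentially collect patients with worse gait, and therefore more lesions, while high ratios collect those with better gait.

Some information is lost at this step, since the ratio discards absolute severity. A patient with severe tremor and poor gait can be called tremor-dominant, while one with mild gait trouble and almost no tremor can be called PIGD. Such mixing could dilute the contrast, but erasing it would require tremor to determine nearly all assignments, with gait scores barely differing between groups. That is unlikely across the usual range of gait impairment, and leaving out the roughly ten undetermined patients slightly sharpens the separation.

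Further along, segmentation may miss small lesions, but should preserve the broad ranking, and normalisation removes head size. Adjustment for age and vascular risk removes the burden shared with those factors, so it may shrink the difference.

The PIGD group should therefore have a higher normalised white matter hyperintensity volume than the tremor-dominant group, with overlapping distributions and probably a smaller gap after adjustment. That difference would reflect the association with gait, without implying that tremor is protective.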